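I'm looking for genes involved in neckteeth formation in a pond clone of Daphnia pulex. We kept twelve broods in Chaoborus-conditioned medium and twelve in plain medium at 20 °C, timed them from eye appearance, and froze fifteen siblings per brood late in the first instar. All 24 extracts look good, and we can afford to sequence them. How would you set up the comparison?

Broods travel through the molt cycle at slightly different speeds, so one late harvest can catch some in premolt and others still in transition. This can shape expression more strongly than Chaoborus does. If the slower broods are mostly exposed ones, a simple contrast credits their lag to cue-regulated genes.

Sequence all 24 individually. Plot principal components for the 500 or so most variable genes, and shade each brood by kkv and nvd1. High levels indicate premolt, and intermediate levels indicate transition. Support for this split is narrow, so let your own clone show whether it exists, and keep all broods if it doesn't.

Count exposed and control broods per sub-stage, analyze only sub-stages replicated on both sides, and report the rest. To handle leftover variation, define phase as PC1 of the two markers' variance-stabilized counts. In DESeq2, use the design `~ phase + treatment` with `test="LRT", reduced=~phase`.

Make sure the groups' scores overlap, or the effects cannot be untangled. Retain cuticle and protease genes, but check how adjustment changes their estimates.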